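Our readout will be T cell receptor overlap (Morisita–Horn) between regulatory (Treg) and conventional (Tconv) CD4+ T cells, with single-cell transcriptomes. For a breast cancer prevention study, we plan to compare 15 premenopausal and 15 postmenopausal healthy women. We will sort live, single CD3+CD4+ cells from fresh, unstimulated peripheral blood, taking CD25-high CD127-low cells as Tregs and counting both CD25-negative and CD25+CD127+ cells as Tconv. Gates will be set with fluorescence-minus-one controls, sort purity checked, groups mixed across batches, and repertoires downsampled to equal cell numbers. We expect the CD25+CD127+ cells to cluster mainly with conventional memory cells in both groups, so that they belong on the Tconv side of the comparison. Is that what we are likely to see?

The expectation depends on what CD25 marks in resting human blood. Tregs express it strongly, but many conventional memory cells express it at intermediate levels without recent activation. CD127 separates the two reasonably well, because it is low on FOXP3-expressing Tregs and high on most resting memory cells. CD25+CD127+ cells should therefore be predominantly conventional memory cells.

Activation could blur this distinction by raising CD25 and lowering CD127, as could loss of surface markers during culture or freezing. Fresh, unstimulated blood from healthy donors leaves little room for either to dominate, and activated cells would tend to move out of the CD127+ gate.

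Some true Tregs will fall across the boundary, since both markers are continuous, and shared clones could then inflate Morisita–Horn overlap. However, Tregs are only about 5–10% of CD4+ cells and mostly CD127-low, so this tail is unlikely to determine where the larger CD25+CD127+ population clusters. The planned gating controls and purity checks limit sorting errors, and the transcriptomes would expose a substantial Treg-like subset.

The remaining issue is whether the classification works equally well in both groups. Postmenopausal women will be older and may have more memory cells and larger clones. That can affect overlap, so a group difference would not isolate menopause from age, but it should change the abundance of CD25+CD127+ cells rather than their identity. Excluding them would actually remove a potentially different share of conventional memory from each group. Mixed batches and equal cell numbers address the main processing and sampling differences.

The CD25+CD127+ cells are therefore likely to cluster mainly with conventional memory cells in both groups, with a small Treg-like minority at most. They belong on the Tconv side, and the sort should proceed as planned.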